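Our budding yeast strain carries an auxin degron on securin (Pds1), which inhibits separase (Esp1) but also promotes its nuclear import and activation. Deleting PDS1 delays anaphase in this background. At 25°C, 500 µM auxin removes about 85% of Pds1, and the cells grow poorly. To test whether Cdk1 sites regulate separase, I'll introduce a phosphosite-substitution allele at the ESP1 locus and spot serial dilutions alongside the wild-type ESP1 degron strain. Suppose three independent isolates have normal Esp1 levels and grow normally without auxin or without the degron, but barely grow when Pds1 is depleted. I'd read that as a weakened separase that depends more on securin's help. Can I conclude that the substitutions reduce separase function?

Three independent isolates would make a stray mutation unlikely, normal Esp1 levels would argue against instability, and normal growth without auxin or the degron would tie the defect to Pds1 depletion. You would have a convincing genetic interaction, but its direction depends on which of securin's jobs fails first when only about 15% remains.

If import and activation become limiting, a weakened separase could fall below the activity needed for anaphase, as you propose. Inhibition can also run out, however, because it requires roughly one Pds1 per Esp1. Unless Pds1 starts in about sevenfold excess, the remainder cannot bind all the enzyme. An overactive separase, or one that escapes restraint through its Cdk1 sites, could then be harmless with full securin but trigger premature anaphase after depletion. It too would have normal protein levels and barely grow on auxin.

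Does the anaphase delay in the deletion settle this? It suggests that securin's help is limiting for wild-type separase when Pds1 is entirely absent. Your cells retain some, which might supply enough help while providing too little inhibition, and the substitutions might themselves reduce the need for that help. The poor growth of the depleted parent is no more decisive, since both late and premature anaphase can reduce growth on a plate.

The two explanations do predict different timing. Relative to the depleted wild-type ESP1 strain, weakened separase should give late or failed sister separation, whereas poorly restrained separase should give early separation or spindle elongation.

So you could conclude that the substitutions sensitise cells to Pds1 depletion, but not that they reduce separase function. Before assigning a direction, release both degron strains from G1 at 25°C, with and without auxin, and time sister separation and spindle elongation relative to budding.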